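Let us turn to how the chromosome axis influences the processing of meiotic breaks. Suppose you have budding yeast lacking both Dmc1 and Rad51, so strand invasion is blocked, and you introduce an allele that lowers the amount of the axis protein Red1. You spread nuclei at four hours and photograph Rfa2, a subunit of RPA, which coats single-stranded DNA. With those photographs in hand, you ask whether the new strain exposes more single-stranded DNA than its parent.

Look at where the light comes from. RPA also gathers in large clumps where DAPI is faint, and scarcer Red1 makes them more common. Even rad50S mutants, which cut their DNA but cannot resect it, have them. Overall brightness therefore cannot settle your question.

Do three things. Tally clumps on their own, and measure foci and tracks only on chromatin outside them. Process matching rad50S strains alongside, whose remaining signal should be near baseline. Finally, because this masking has never been validated, measure resection physically with a hotspot Southern blot.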